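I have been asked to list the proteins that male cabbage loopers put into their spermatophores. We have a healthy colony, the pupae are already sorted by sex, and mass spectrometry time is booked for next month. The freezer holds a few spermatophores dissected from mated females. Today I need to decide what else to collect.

The frozen ones formed against female tissue, so I cannot credit all their proteins to the male. Rinsing may leave her secretions behind, and subtracting a virgin female list would discard proteins both sexes make.

Must the spermatophore form inside her? A male *Spodoptera exigua* separated five minutes into copulation finishes his outside the female. I don't know whether loopers do, so that is my first test.

I'll pair a few virgins in the dark period, ease them apart five minutes after coupling, and watch each male in a clean cup. If a spermatophore appears, I'll note when growth stops and compare its bulb, neck and filling with natural ones. Complete specimens get snap-frozen after a short, fixed delay and extracted with protease inhibitors. If males stop producing, I'll dissect females immediately after mating.

Cleavage occurs in *S. exigua* even without the female, pointing to male proteases, so I'll allow semi-tryptic peptides. Purity is only inferred, and I'll check my list against natural spermatophores and virgin tracts of both sexes.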